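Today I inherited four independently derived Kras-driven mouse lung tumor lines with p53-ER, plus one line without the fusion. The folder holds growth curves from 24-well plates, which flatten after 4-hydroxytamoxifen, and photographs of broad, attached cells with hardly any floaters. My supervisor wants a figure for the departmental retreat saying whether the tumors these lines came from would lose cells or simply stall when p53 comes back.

My first thought was to add a death stain to the same plates. But the figure is about tumors, and plastic could give me a false "arrest only." Cells of this kind can survive p53 restoration as monolayers while both arresting and dying in Matrigel, as they do in mice. Staurosporine wouldn't warn me, because it doesn't test whether p53 can kill there. So 3D is my main experiment, with monolayers beside it.

1. I'll embed about 5,000 cells per chambered coverslip well in cold 3:2 Matrigel and medium, set it at 37°C, and cover it with medium. I'll adjust seeding to keep control colonies apart.
2. After about 48 hours, I'll add 100 nM 4-hydroxytamoxifen or vehicle, renewed daily. The fusion-negative line gets treated in both formats to reveal drug toxicity.
3. At 72 hours of treatment, I'll apply calcein AM and ethidium homodimer to intact gels, since extraction could lose the dead cells. I'll score dead / (live + dead) over several focal planes.
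4. Parallel gels get an hour in 2% paraformaldehyde, then an hour in 1% glutaraldehyde. I'll quench the autofluorescence, check background, permeabilize, block, and stain overnight for cleaved caspase-3, initially at 1:200.
5. Separate wells get an EdU pulse for arrest. Before flow cytometry, I'll dissolve the gels in cell recovery solution for 45 minutes at 4°C and trypsinize.

I'll call it apoptosis only if both death readouts rise over vehicle in the same format, across lines. Death confined to the centers of big colonies could be spontaneous. If only the gels show killing, the figure gets two labeled panels.

The support for this is qualitative, from one mouse model, and other labs' results are mixed. I'll check it through my own comparison and, if we have treated tumors, TUNEL and Ki67 staining, remembering that mainly high-grade tumors may respond.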